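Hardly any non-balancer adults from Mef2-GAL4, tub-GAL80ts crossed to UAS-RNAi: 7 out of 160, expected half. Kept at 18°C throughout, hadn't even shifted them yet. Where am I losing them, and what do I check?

Most likely the RNAi is leaking during development. Mef2-GAL4 is very strong, and one copy of GAL80ts doesn't always hold it even at 18°C. The next possibility is that GAL80ts has been lost from the stock, especially from a poorly balanced recombinant, or that the vials are warmer than you think. Less likely, the RNAi insertion is harmful without GAL4. Count until the vials finish emerging, too, since at 18°C a delayed class can be days late.

Look at the vials you already have. Dead pharates or half-emerged adults indicate late muscle failure, and if the balancer is TM6B with Tb, you can compare non-Tubby and Tubby pupae directly. If the non-balancer class is missing by then, use a timed egg lay to score hatching and larval survival. Put a logging thermometer beside the vials as well.

Then set up three crosses at 18°C. Cross the driver stock to UAS-GFP, and move a duplicate vial to 29°C. Bright larval muscle at both temperatures means GAL80ts is lost or inactive, so confirm by PCR and replace or rebuild the stock. Faint or absent GFP at 18°C with bright GFP at 29°C means it works, although a potent hairpin can still leak enough to kill. Also cross the driver to a control RNAi, and your RNAi to w1118. Losses in the first implicate the driver chromosome, and losses in the second the RNAi stock. If both survive normally, leak is your best explanation.

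For leak, add a second copy of tub-GAL80ts, most easily through the RNAi parent, and remove UAS-Dicer-2 if present. Allow about a week at 29°C for adult knockdown and verify it by qPCR. An independent or weaker hairpin is also worth trying, and would fix an insertion or off-target problem. Failing that, use Mhc-GeneSwitch with RU486 after checking its own leak, or Act88F-GAL4 with GAL80ts if flight muscle will do.

Don't use the seven survivors for experiments, as they may be damaged or atypical escapers.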